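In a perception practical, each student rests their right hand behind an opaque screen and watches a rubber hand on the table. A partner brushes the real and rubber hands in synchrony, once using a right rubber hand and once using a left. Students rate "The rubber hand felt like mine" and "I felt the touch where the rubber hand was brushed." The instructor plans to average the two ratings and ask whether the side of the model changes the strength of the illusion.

**When can combining touch and ownership ratings conceal an effect of side?**

It can happen when the real hand is visible beside the rubber one and the touch item asks about feeling both. A wrong-sided model may then lose ownership while the doubled touch persists, although evidence for that persistence is limited. In that design, ownership should be tested by itself.

**Does that concern apply to this practical?**

It does not, because the real hand is behind a screen. This is the classic illusion, in which touch is felt mainly on the rubber hand, and neither statement measures doubled touch. Averaging ownership and referred touch is a conventional measure of its overall strength, so the instructor can proceed.

**How should the comparison be made?**

Average each student's two ratings for each model, and subtract the left-model score from the right-model score. Calculate t = mean difference/(SD of differences/√n), with n − 1 degrees of freedom, and report the confidence interval. A reliably positive difference indicates a stronger illusion with the matching hand.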